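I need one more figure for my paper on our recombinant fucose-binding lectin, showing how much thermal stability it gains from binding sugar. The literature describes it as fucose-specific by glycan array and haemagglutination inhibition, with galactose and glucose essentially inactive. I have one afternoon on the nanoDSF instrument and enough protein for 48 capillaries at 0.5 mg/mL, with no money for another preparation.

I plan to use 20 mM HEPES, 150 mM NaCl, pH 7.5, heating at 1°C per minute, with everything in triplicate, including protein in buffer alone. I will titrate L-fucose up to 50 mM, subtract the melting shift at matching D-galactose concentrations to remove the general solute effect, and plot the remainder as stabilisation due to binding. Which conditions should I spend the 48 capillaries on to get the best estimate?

The subtraction assumes that galactose does not bind at 50 mM, and my evidence does not quite reach that far. An array can lose weak interactions during washing, and inactivity in haemagglutination inhibition only holds up to the concentration tested. A dissociation constant of tens of millimolar could have been called inactive in both.

That matters because the melting temperature rises with anything that favours the folded protein, including weak occupation of the fucose site. For an illustrative unfolding enthalpy of 400 kJ/mol and a melt near 65°C, galactose at its dissociation constant would add about 1.6°C. I expect the general effect of 50 mM sugar to be only a few tenths of a degree. My correction could therefore introduce a larger error than it removes, and galactose alone would give me little means of telling.

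Glucose offers a different hydroxyl arrangement, and sorbitol offers a similar solute without the ring. Neither is guaranteed inert, but all three are unlikely to bind equally. Small, matching shifts would support a general effect, while galactose rising above the others would suggest binding.

The instrument follows tryptophan fluorescence, so fucose sitting near a tryptophan could change the 350/330 ratio without stabilising anything. That should mainly move the baseline, and I am measuring the position of the unfolding transition. HEPES will drift in pH on heating, but similarly in every capillary. Neither needs extra protein. Nor should I expect a plateau, since binding keeps raising the melting temperature after the sites are mostly full, so the figure must quote the gain at a stated concentration.

Matching controls at low sugar would measure almost nothing, which frees the capillaries I need. I will run sixteen conditions in triplicate: buffer alone, fucose at 0.1, 0.5, 2, 10, 25 and 50 mM, and galactose, glucose and sorbitol each at 10, 25 and 50 mM. If the three controls agree, I will subtract their common fitted line. If galactose stands out, I will use the glucose and sorbitol line and show galactose separately. I am fairly confident the correction will be small, and this layout lets me justify it in one afternoon.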